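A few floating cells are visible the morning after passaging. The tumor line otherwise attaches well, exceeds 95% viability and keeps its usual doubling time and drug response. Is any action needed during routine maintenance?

No action is needed. A few floaters the morning after passaging are normal, usually cells that rounded up to divide or were damaged during the split. With good attachment, viability above 95%, and unchanged growth and drug response, your culture is healthy. Keep to your usual schedule, and the next medium change will remove them.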